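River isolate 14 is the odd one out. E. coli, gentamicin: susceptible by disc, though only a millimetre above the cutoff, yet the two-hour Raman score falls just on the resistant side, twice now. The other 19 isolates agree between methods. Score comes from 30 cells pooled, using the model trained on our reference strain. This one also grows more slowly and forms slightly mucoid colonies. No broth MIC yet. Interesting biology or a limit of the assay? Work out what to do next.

My best bet is a limit of the assay, starting with pooling. Near the gentamicin MIC, where this borderline isolate may sit, some E. coli cells can gain nucleic acid signal while others lose it or stay unchanged, so the average looks resistant. A slower grower may also respond too little by two hours. Modestly reduced susceptibility comes next, since slow growth can accompany poorer aminoglycoside uptake. A resistant subpopulation is last.

I'll streak for purity, confirm the identity because mucoid colonies could be Klebsiella, then run broth microdilution in triplicate, covering 0.125 to 32 mg/L gentamicin with ATCC 25922 as control.

Meanwhile, if individual spectra were saved, I'll test for cancellation by subtracting the isolate's same-day untreated mean from each and plotting PCA scores. If treated cells flank the controls, I'll train a radial kernel support vector machine on reference cells processed likewise, classify each cell and take a majority vote, checking that the other 19 still agree. Unchanged cells alone wouldn't establish a resistant subpopulation.

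Then I'll measure doubling time and collect single-cell spectra at two, four and six hours, with matched untreated cells and the reference strain. If the MIC is susceptible and most cells respond only later, it's timing, and I'll set exposure by doublings. If subtraction alone fixes the call, it's a baseline difference, perhaps capsule, and the model needs more strains.

A raised MIC or colonies inside the disc zone would justify population analysis and sequencing. Otherwise, I'll record 19 of 20 agreeing for the pooled method and add an indeterminate band that sends borderline scores for an MIC.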